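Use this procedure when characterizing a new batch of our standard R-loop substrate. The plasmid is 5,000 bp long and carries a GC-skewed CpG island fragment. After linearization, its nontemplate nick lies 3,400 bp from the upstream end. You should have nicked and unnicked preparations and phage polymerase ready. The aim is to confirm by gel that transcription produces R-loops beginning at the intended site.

Add RNase H and S1 together, and look for increased cleavage. The loose nontemplate strand often pairs with itself, so removing RNA can bare the template instead of restoring duplex.

1. Predict folding beyond the nick, because poor folders may close the gap.
2. Check for nearly complete conversion to open circles before linearizing, as unnicked plasmid contributes little signal.
3. Pick an S1 dose that hardly affects nicked, untranscribed DNA, to limit cutting at the nick alone.
4. Treat both preparations, transcribed and untranscribed, with buffer, each enzyme and the mixture. Only nicked, transcribed DNA given the mixture should break appreciably.
5. Look on a native gel for a 3,400 bp band, which marks the nick, and a smear around 1,400–1,500 bp, which is the remaining arm minus a 100–200 nucleotide gap. Expect considerable uncut DNA, since only a minority forms R-loops.
6. Test for loss of the S9.6 supershift, because S1 sensitivity cannot establish whether RNA remains.

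Evidence covers one region and simultaneous digestion only. Compare several delays against the mixture before adopting sequential treatment.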